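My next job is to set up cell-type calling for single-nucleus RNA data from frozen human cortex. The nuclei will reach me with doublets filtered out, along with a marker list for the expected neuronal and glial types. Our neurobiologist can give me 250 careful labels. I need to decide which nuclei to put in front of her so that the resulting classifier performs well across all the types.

My instinct is to offer her fairly uncertain nuclei, around the 75th percentile, in case the strangest ones are missed doublets. But that rule consistently trains worse classifiers than a random draw, in nuclei as well as whole cells. Perhaps it keeps selecting near-identical profiles, though that is only a guess. I don't need the cause to rule it out.

I'll confirm that the filtering is done, then get 20 initial labels by going around the expected types and taking the remaining nucleus with the highest mean marker expression for each. My features will be the first 20 principal components of log expression, scaled and centered. After fitting a random forest, I'll give her the 10 nuclei with the greatest prediction entropy, add her answers and fit again.

Cleaned data and 250 reliable labels put me within the range where this whole procedure consistently beats random selection. If separate evidence confirms that a pick is debris or a doublet, I'll take the next in line. Otherwise she gets the top 10, for 23 rounds.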